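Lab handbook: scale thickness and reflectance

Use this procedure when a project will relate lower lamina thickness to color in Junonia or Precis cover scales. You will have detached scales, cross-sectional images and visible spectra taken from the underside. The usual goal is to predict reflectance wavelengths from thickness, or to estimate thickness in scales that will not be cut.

For single-layer laminae about 100–250 nm thick, peaks and troughs can lie roughly 60 nm redward of the ideal film prediction. Thickness fitted from spectra then exceeds sectioned thickness by about 20 nm. Results are mixed across labs, so step 5 matters most.

1. Measure a known reference film on both instruments. Fix any discrepancy first, so that you do not mistake an instrument fault for a property of the scales.
2. Take spectra and sections from several evenly colored patches of different hues. One patch cannot show whether a shift is consistent.
3. Tilt the stage until the lamina's visible face changes from upper to lower at the measurement site, which gives an edge-on view. Make at least twelve measurements across at least three scales per patch to capture variation.
4. Model a film in air with index 1.56. Average over your thickness distribution and illumination cone, 0–30° at numerical aperture 0.5, because the spectrometer sees a mixture of both. Steps 3 and 4 are serviceable, without being proven superior to alternatives.
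5. Compare mean measured and modeled peak and trough positions. Leave small differences around zero uncorrected. A consistent direction calls for calibration even when error bands overlap, because averaging will not remove a systematic shift.
6. If calibrating, set some patches aside and fit a wavelength or thickness offset to the rest. Do not copy the figures above, which may not apply to your setup.
7. Report both thickness estimates when they disagree. Complex scale optics, thin-reading sections and an underestimated index are all possible contributors, and this procedure cannot separate them or reveal true thickness.
8. Predict the patches you set aside, since an offset is only a first attempt at a fix. Keep it if agreement improves, and discard it otherwise.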